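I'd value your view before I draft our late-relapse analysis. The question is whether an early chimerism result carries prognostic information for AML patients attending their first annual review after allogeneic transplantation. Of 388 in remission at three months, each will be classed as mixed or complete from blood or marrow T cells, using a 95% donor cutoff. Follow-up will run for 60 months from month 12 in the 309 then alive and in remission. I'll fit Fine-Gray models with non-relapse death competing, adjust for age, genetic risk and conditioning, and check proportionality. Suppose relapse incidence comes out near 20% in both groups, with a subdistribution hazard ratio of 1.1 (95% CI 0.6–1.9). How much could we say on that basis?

Let's draw the timeline: 388 patients at month 3, and 309 still alive and in remission at month 12. We lose 79, about a fifth, and they may come disproportionately from the mixed group. Does that bias us? It would if we claimed to describe everyone tested at three months. But we are asking about patients attending their annual review, and these 309 are that population. If mixed chimerism flagged people who have already relapsed, its fading value is part of our answer, however uneven the losses.

Next, what does the assay respond to? It measures recipient DNA in the T-cell fraction, mainly from surviving host T cells. Leukemic DNA could mimic that, but under 5% blasts in a fraction with roughly 5% impurity contributes about 0.25% at most, far below our cutoff. Later conversion to donor chimerism, spontaneous or after treatment, could weaken the association, but that too belongs to what an old result means under your center's care.

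Now suppose the marker carried no late information. We would expect similar incidences and a ratio near 1, just as we see. Could a useful effect also give this result? With 20% of 309 relapsing, we have roughly 60 events. Against a 20% baseline, ratios of 0.6 and 1.9 correspond to incidences of roughly 13% and 35%. The upper end would matter clinically, so precision is our real limit.

We can therefore say that, among patients alive and in remission at one year, three-month T-cell chimerism showed no detectable association with relapse over the next five years after adjustment. The design supports that statement, and the data give no reason to change follow-up on this result alone. We should report the interval prominently, since it allows a moderately lower or nearly doubled subdistribution hazard, and claim neither equivalence nor anything about relapse before month 12.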